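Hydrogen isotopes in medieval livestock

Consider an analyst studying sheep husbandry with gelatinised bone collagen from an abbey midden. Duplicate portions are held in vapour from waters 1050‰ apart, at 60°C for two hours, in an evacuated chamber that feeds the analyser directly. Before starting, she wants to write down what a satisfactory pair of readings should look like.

A typical pair differs by 60–65‰, because online equilibration at these settings exchanges only about 6% of collagen hydrogen (roughly 5–10%). Expectations must come from matching techniques. The widely quoted 17–25% largely reflects offline handling, where moisture may re-adsorb, and remains a poor guide even after discounting for mild conditions.

Calculate each sample's fraction by dividing the pair's difference by 1050α, where α is your stated fractionation factor. Accept 5–6% when standards are satisfactory. Experience differs between laboratories, so confirm the range on your first samples.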